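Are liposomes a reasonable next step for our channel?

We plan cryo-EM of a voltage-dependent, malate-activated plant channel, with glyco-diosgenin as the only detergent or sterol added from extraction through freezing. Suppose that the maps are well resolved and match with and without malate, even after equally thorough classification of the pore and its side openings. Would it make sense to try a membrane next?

Yes. Matching structures call for repurification when cholesteryl hemisuccinate (CHS) could be occupying the ligand sites, as its succinate group does in detergent-purified Arabidopsis ALMT9. Your protein will never encounter CHS, and glyco-diosgenin has no succinate group. You will also have searched properly for minority states.

That leaves the missing bilayer and voltage as sensible things to test. Reconstitute into liposomes, set a potential with a potassium gradient and valinomycin, and confirm it with a voltage-sensitive dye. Then image with and without malate and process both datasets alike.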